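Electroporation from a brain ventricle is meant to put DNA into an adult mouse's neural stem cells with electric pulses. Yet almost none of the stem cells that grow into spheres in culture become labeled, even with a suitable promoter. The route probably favors other cells lining the cavity.

Antibody depletion is meant to reveal what neutrophils do by removing them. It can nearly empty the blood of them while hardly slowing the breakdown of an implant, although disabling oxidant production in these and related cells stops it. Possibly the few still reaching the implant are enough.

In both cases, a tool visibly succeeds somewhere, and is then credited with reaching the cells that matter.

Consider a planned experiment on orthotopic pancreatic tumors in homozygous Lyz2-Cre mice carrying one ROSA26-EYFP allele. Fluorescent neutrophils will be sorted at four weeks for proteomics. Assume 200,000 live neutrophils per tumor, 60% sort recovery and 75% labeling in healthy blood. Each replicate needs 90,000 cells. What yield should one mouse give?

The tempting answer is 200,000 × 0.75 × 0.6 = 90,000. But blood, like the ventricle lining, is merely where success is easy to see. Tumor neutrophils correspond to the sphere-forming cells or the cells in the implant, and their coverage is unmeasured. The estimate may therefore be too high.

Analogy cannot supply the size of the error. It is a particular, unexplained property of this system that mammary tumor neutrophils can be only about 20% labeled, even with homozygous Cre. Other laboratories' findings are mixed, and pancreatic tumors may differ. If that fraction carries over, one mouse yields 24,000 cells and each replicate takes four mice.

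Settle the matter with a four-week pilot. Identify neutrophils with antibodies, score EYFP against Cre-negative tumor-bearing animals, and examine blood and lung alongside. Then repeat the calculation with the measured tumor fraction, rounding the number of mice upward.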